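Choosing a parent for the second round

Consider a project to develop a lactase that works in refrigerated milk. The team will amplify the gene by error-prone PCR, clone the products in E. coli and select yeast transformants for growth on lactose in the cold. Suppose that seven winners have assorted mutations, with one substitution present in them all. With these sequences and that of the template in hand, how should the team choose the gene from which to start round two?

A mutation's frequency among winners reflects its abundance before selection as well as any benefit it confers. Error-prone PCR libraries can start with one mutation in most clones, which is reason to examine this library before choosing a parent. A neutral change present in 90% of clones would appear in seven independent winners with probability 0.9^7, or nearly half the time.

The team should therefore store some of the pool used for selection and sequence about four random, unselected clones. The template sequence is no substitute for them. Finding the substitution there marks it as probable background and shifts attention to the winners' other changes, especially chemically similar ones clustered in one region. Failing to find it leaves it in contention.

Each candidate, including the universal one, is then placed singly in sequence-verified lactase and compared with that parent in cold milk. An unshared candidate that fails is tried again in a parent bearing the universal substitution. Round two should start from a construct that hydrolyzes lactose better than its matching parent.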